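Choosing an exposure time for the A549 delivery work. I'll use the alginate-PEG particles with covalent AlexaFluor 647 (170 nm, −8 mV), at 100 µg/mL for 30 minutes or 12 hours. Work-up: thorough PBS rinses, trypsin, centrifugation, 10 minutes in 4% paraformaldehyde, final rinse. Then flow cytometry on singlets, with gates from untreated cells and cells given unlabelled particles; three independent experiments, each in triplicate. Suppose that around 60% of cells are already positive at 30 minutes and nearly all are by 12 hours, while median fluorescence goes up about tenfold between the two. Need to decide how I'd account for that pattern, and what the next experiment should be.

I'll follow the dye from the medium to the detector. It starts covalently attached to the polymer, so little should escape as free dye, and any that does is highly charged and crosses membranes poorly. Particles could loosen over 12 hours, so strictly I'm tracking labelled polymer, but that still represents carrier reaching the cell.

Next, a particle either stays in suspension, sticks to the surface or enters. The cytometer can't distinguish the last two, so could surface binding explain the pattern? These particles are PEGylated and only slightly negative, which favours weak adhesion. Any outside must survive thorough rinsing, trypsin, centrifugation and another rinse. To explain the rise, that resistant coat would have to grow about tenfold while cells at 37 °C somehow failed to internalise it. I find that unlikely, although a small residue could nudge some dim cells over the gate at 30 minutes.

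Internalised material largely stays in vesicles during the work-up. AlexaFluor 647 tolerates endosomal acidity and brief fixation, so I don't expect much signal loss there. Some material may be recycled out during the long incubation, making the final number a measure of net accumulation.

At the detector, percent positive only tells me how many cells have crossed a threshold, and it saturates while the median keeps climbing. A tenfold rise over 24 times the exposure fits continuing uptake with some slowing or recycling, though two points and an autofluorescence contribution can't define the kinetics.

I'd read this as rapid uptake by most cells followed by continued accumulation, and I'd choose 12 hours for maximum loading or 30 minutes for studying entry. Next I'd take confocal z-stacks at both times with membrane and lysosomal markers, alongside a 30-minute 4 °C binding control. That would confirm entry and show whether the extra material reaches a compartment useful for delivery.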